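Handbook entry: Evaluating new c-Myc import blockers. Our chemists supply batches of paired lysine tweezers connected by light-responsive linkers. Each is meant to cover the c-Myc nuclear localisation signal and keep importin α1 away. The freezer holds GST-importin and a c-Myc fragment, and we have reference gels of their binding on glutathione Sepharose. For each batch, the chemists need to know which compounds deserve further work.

1. Mix unloaded resin with c-Myc and each compound, then wash. Retained colour or increased c-Myc retention rules out the pull-down. Resin-binding tweezers can appear inactive even when they inhibit.
2. Measure fluorescence anisotropy while titrating importin into 50 nM Cy5-labelled signal peptide. This gives a reference KD without beads.
3. Incubate fresh peptide with 20 µM soluble compound for a fixed time before importin is added, because tweezers may not break up a tight complex. Run each isomer separately.
4. Repeat the titration with peptide and compound included in the importin stock, so their concentrations stay constant.
5. Fit a quadratic binding curve, which allows for importin used up by binding. Report apparent KD divided by reference KD, and advance the largest reproducible shifts. These are not Ki values.
6. Inspect plateaus and confidence intervals, because unsaturated curves give unreliable rankings despite a high R².
7. Check total intensity, free dye and aggregation, since optical changes alone do not prove competition. Experience covers only one compound series, so retain these controls for every batch.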